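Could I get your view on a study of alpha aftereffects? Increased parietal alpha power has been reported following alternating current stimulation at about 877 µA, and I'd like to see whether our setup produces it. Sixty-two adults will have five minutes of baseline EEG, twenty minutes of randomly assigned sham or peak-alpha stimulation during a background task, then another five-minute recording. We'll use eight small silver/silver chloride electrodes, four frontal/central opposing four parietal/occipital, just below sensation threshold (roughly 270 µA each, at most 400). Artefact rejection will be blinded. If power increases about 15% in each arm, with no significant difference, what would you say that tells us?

The first consideration is whether the electrodes deliver a comparable dose. Four at roughly 270 µA each carry about 1.1 mA in total, somewhat above 877 µA, assuming the same amplitude convention. The skull spreads current, so neighbouring small electrodes act much like one larger pad, and their fields largely add between the front and back groups. Placement will alter the field's shape, but hiding an otherwise robust effect would require a substantial loss at parietal cortex, which this total current and geometry make unlikely.

The contacts also do more than deliver current. Gel hydrates the skin and lowers impedance over time, and it could shunt current if it bridged opposing electrodes, although separate frontal and posterior groups make that unlikely. Silver/silver chloride can carry a residual offset, but it polarises little under balanced alternating current, and slow drift lies well below the alpha band. With a high-impedance amplifier, none of these effects should appreciably change alpha amplitude or cancel a real increase in just the active arm.

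The remaining steps act on the participant. Subthreshold stimulation should add little arousal, whereas sitting in a cap through twenty minutes of a background task commonly raises alpha through relaxation and fatigue. That can readily produce 15% in both arms. It would conceal an aftereffect only if alpha were near its ceiling, which such a modest rise does not suggest, particularly if recordings are made with eyes open.

The result would therefore mean that this setup produced no detectable alpha aftereffect beyond sham, and that the shared 15% rise most likely reflects time on task. It is a reasonable null at a comparable total current. Report the between-arm difference with its confidence interval, since about 31 people per arm gives good power only for effects of roughly 0.7 standard deviations or more. A small aftereffect, or one specific to another montage, would remain possible.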